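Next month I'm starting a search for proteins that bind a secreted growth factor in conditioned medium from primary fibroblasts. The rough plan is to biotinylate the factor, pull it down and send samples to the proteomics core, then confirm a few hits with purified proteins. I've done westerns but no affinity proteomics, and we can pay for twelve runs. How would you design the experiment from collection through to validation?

I'd spend the twelve runs on four independent medium collections, each split three ways: biotinylated factor, beads without bait, and biotinylated factor with 20- to 50-fold excess unlabelled factor. Competition helps identify specific partners. If that much factor is unaffordable, substitute an unrelated biotinylated protein of similar charge.

Wash nearly confluent cells three times and collect for 24 hours in serum-free medium, checking viability. Start with 20 to 30 mL per collection, clarify, add protease inhibitors and concentrate tenfold with a 3 kDa filter. Exchange into PBS to remove any free biotin.

Label at one or two biotins per molecule, desalt and confirm activity. Use an AviTag if lysine labelling damages it. Load 2 to 5 µg onto 25 µL magnetic streptavidin beads, incubate with medium for two hours at 4 °C and wash four times, finishing without detergent. Pilot this by silver stain and a western for a known partner before paying for runs.

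Agree on-bead digestion and label-free quantification with the core beforehand, and randomise the run order. Prioritise secreted proteins enriched over both controls in at least three replicates, using CRAPome to flag common contaminants.

Validate three to five hits by SPR or BLI with a blank reference surface, then by reciprocal pull-down. If your factor binds heparin, test with and without it, since heparan sulfate can bridge indirect partners.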